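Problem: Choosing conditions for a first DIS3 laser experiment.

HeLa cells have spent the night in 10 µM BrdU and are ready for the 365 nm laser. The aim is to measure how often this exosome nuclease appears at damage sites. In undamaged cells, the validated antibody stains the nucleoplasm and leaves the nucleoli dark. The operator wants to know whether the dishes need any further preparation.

Solution: Extra preparation matters when a protein is concentrated in nucleoli, as EXOSC10 is. Its stripes are hard to see until an hour in 40 nM actinomycin D releases it into the nucleoplasm. Your staining shows that DIS3 is already there, so the drug would add needless stress. Irradiate the dishes as they are, fix them and co-stain for DIS3 and γH2AX. Report the percentage of γH2AX stripes that also contain DIS3, counting 20–30 cells per preparation in each of three experiments.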